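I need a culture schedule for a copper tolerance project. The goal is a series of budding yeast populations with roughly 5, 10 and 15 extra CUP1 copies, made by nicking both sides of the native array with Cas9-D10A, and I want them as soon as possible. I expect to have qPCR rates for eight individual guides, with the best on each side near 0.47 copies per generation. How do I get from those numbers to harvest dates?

The dates depend on a pair's rate, which I can't get by adding solo rates. Two strong guides at CUP1 can fall short of their sum, so budgeting 0.94 could have me harvesting too early. They may also be the slow choice, since a strong guide with a moderate partner can expand two to three times as fast as they do.

I'll therefore book a three-day pilot in the final strain. My best guide goes with the top guide across the array, a middling one and one that hardly works alone. Single guides and a non-targeting control run alongside, everything in triplicate. Each rate is copies gained divided by generations, and the highest wins, even if that turns out to be the two top guides.

Then generations needed = extra copies wanted ÷ winning rate, and hours = generations × doubling time under induction. The rate may not hold beyond the pilot's length, so I'll confirm each harvest by qPCR. I'll run the pilot first and write the calendar from its winner.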